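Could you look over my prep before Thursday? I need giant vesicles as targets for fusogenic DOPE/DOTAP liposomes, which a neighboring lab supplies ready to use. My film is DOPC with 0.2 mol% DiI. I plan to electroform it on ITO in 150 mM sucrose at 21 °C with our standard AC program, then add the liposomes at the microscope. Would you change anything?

Go ahead at 21 °C. Bench temperature becomes a problem when the film being swollen is DOPE/DOTAP with around 5 mol% aromatic dye. That blend can form links between its bilayers despite being fluid, and it needs a chamber near 3 °C. Your film is lightly labeled DOPC, which is fluid and lamellar on the bench, and the fusogenic lipids arrive only after growth. Run your standard program, transfer the harvest into osmotically matched glucose, allow half an hour for settling, and then add the liposomes.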